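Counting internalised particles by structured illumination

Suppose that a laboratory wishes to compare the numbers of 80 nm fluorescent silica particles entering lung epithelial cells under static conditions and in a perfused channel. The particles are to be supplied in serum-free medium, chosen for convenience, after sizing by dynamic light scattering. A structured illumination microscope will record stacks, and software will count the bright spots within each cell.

Spot counting requires particles to be separate on the specimen, and a measurement of the suspension cannot establish this. Silica that appears well dispersed in serum-free medium still forms micrometre-sized clumps on A549 cells. In STED microscopy these saturate the detector, while excitation weak enough to accommodate them hides single particles. Segmentation cannot recover a count once the dips between signals have disappeared. Exposure in medium with 10% fetal bovine serum gives discrete spots instead.

Flow, or a different microscope or cell line, could change both the severity of the problem and the benefit of serum. Each arrangement therefore needs its own check. Prepare fresh dispersions with and without serum, keeping the concentration modest, because concentrated particles clump in either medium. Expose static and perfused cells for the intended time. Image all four preparations at the same low confocal power, and look for isolated, unsaturated spots.

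Results are expressed as objects per cell and hold only for the medium used. This laboratory should supply both arms with serum-containing medium, and proceed to counting when both show discrete spots.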